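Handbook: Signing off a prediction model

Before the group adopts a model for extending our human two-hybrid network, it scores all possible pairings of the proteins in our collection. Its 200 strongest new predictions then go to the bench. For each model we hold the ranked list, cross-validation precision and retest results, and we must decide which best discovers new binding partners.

These lists arise from scoring everything against everything, including itself. Self-interactions are far denser than other interactions and really do retest, so both checks can reward a model that finds hardly any partners.

1. Count self-pairs in each list and its confirmations, to see what earned the score.
2. Drop self-pairs from candidates and held-out positives, exclude training pairs, and recompute precision on a refilled top 200. Only a lead here supports better partner finding.
3. Compare models on self-pairs separately, because homodimer prediction is a distinct, easier task.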